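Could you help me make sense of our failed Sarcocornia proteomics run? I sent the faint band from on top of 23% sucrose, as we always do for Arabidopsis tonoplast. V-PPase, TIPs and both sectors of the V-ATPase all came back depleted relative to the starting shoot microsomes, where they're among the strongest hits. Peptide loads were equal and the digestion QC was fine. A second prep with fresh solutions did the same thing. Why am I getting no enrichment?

Your tonoplast is most likely sinking through the 23% sucrose. It is the lightest membrane in Arabidopsis, but in shoots of Salicornia, a very close relative of your plant, it can band at roughly 26 to 31% (w/w). Losing V-PPase, TIPs and both ATPase sectors together points to collecting the wrong fraction. That range is only an estimate and Sarcocornia may differ, so locate your own peak.

1. Blot any saved cushion and pellet for V-PPase alongside the band and microsomes, loading equal proportions of each.
2. Run fresh microsomes on a continuous 10 to 45% sucrose gradient at 100,000 g overnight. Blot about 15 fractions for V-PPase and plasma membrane, ER, thylakoid and mitochondrial markers, since denser cuts risk more contamination, and read their sucrose by refractometer.
3. Set new steps on either side of the peak, collect the band between them, and confirm enrichment before resubmitting.

If the peak is lighter than 23%, suspect incomplete banding or a dense, salty load, and wash the microsomes first. If it overlaps other membranes badly, isolate intact vacuoles.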